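Whenever a preparation divides material into kept and discarded portions, the strength of its attachment or preference decides what gets measured.

Chemists remove fat from lipid extracts by shaking them with hexane and watery methanol, then discarding the hexane. Phospholipids stay, but some ceramides leave, and more leave as the water content rises. The severity of the cleanup thus reshapes the lipid profile.

Microbiologists measure bacterial films by staining them and dissolving the dye in ethanol. Treated films can hold back more dye than controls, possibly because their cells pack more densely. A real increase in staining can then vanish from the liquid, however precise the readings.

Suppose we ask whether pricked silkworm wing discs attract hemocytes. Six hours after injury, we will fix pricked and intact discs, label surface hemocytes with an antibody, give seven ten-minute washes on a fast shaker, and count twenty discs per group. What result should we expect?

Shaking sets the severity here, as water does for the lipids, and the groups may hold their hemocytes unequally, as films hold dye. I suspect that both will end up nearly bare, and that we would wrongly deny any recruitment.

The remedy differs, though, because complete recovery is not our aim. Unwashed fruit fly discs can carry so many loose, variable bystanders that recruitment is hidden. Three or four gentle ten-minute washes can expose it, probably because recruited cells cling better, and rough washing can remove it again. The greater loss from controls is what makes the assay work.

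Results differ among labs, so test this in silkworms. Label the hemocytes in a way that needs little washing, and count after zero to five gentle washes and after the full antibody protocol. Choose a treatment that leaves controls consistently low while a known recruiting condition retains cells, then keep it constant.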